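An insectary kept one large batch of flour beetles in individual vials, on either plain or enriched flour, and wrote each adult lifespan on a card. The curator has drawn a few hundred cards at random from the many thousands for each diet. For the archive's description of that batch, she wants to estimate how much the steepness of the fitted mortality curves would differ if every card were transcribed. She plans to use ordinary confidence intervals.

Write log hazard as log(a) + bt. The estimated slope difference arises as

Δb = θ + u + e,

where θ is the diet's general effect, u is this batch's departure, and e is sampling error.

Classifying the diet targets θ, leaving error u + e. Because batches can divide a benefit differently between slope and baseline, that requires independent cohorts.

The curator's target is θ + u itself, leaving only e. Her ordinary interval therefore suffices: resample cards within diets, refit to obtain the standard error, and report Δb ± 1.96·SE for this batch.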